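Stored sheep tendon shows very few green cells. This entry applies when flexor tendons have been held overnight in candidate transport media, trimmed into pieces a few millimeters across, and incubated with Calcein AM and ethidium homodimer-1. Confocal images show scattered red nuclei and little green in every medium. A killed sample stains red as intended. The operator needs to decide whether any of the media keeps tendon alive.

The usual response is to trust the killed control and reject the media, but that control cannot show whether living cells would stain. Dense matrix can keep calcein from labeling live cells while ethidium still labels dead ones. In disc outer annulus, this makes even small healthy pieces appear almost wholly dead, and tendon may behave similarly.

First, stain freshly dissected tendon from each region sampled. If it exceeds roughly 85% viable, digestion is unnecessary and the stored readings are credible.

If it reads low, incubate new 3–5 mm pieces in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C, then stain. Do not rely on longer dye exposure. Treat samples and controls alike, and score 100 × green/(green + red) away from cut edges.

This remedy comes from limited bovine disc work and needs validating in tendon. Rank the media only once fresh tissue reads high, killed tissue reads near zero, and digestion leaves red counts in killed tissue essentially unchanged.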